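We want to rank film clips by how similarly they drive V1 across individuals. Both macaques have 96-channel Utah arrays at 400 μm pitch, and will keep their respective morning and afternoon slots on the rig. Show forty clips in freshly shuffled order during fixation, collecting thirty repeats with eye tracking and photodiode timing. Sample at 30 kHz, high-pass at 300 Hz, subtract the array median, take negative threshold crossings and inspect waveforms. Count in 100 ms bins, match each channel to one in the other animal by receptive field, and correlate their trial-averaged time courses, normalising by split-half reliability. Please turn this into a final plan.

The fixed slots tie time of day to animal, but I am comparing clips, and shuffling spreads fatigue and fading thirst across all forty. An overall gain difference drops out of a correlation. Median subtraction also seems safe: after high-pass filtering, electrodes 400 μm apart share few spikes, so even a clip driving the whole array should keep its response. Each animal owes me 1,200 good fixations, which may take several sessions, but thirty repeats should give usable reliabilities on responsive channels.

I am less sure how much visual field the animals share. Each array covers under four millimetres of cortex on a side, perhaps only a degree or two near the fovea. With generous overlap, matching works. With little, insisting on a partner for every channel either reuses a few edge electrodes or pairs sites viewing different parts of the film. Clips with cuts and uniform flicker could then win simply because they look alike everywhere. Reliability normalisation would not rescue this, since both channels could respond very reliably to different things.

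Clip length matters too. Both animals will produce a burst at onset, which counts for little in a long clip but could dominate a short one with few 100 ms bins. Since fixation keeps trials brief, I risk partly ranking the contrast of opening frames.

I will keep the slots, acquisition and thirty shuffled repeats as proposed. From the receptive field maps, before showing any clips, I will fix one-to-one pairs whose centres lie within half a field width, leaving the rest unmatched; if few qualify, I will offset the film for one animal so both arrays view the same content. I will also omit the first 200 ms of each response. Clips will then be ranked by their mean reliability-normalised correlation across that same set of pairs.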